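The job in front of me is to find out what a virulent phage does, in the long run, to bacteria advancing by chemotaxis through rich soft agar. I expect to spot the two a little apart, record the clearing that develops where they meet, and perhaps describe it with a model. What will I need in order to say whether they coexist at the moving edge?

Above all, I need distance. The first thing to appear is a spreading wedge, but typically its borders reunite and just a thread of infection stays with the front. That can take about 30 hours, and an ordinary 9-cm plate can be full sooner.

I'll start at the corner of a 24-cm plate of 0.25% agar, with phage 2 cm ahead, add oil after an hour, and take images for two days. Alongside a phage-free control, I'll try inputs from a few to at least 10,000 plaque-forming units, since the lowest may not travel.

The behavior is known for certain E. coli and Pseudomonas phages in LB, so with another pair this run is also my check.

Any model will need staged infection, infected cells that still chemotax, attractant distinct from nutrient, and lysis that slows as nutrient falls.

A vanished trail means checking dose and resistance, and an open wedge speaks only for the distance watched. I'll report a traveling infection when a trail persists and I recover phage from its tip.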